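# Compare reporters before excluding a lineage

When you use a brief CreERT2 pulse to map a progenitor's descendants or rule out a fate, the number of labeled cells can depend heavily on the reporter, even among Rosa26 alleles. In Wnt2-CreERT2 mouse embryos given tamoxifen at E8.5, R26R-EYFP typically labels over ten times more E17.5 lung cells than R26R-mTmG. The gap varies widely, but persists in embryos carrying both alleles. Taking mTmG labeling as the whole lineage would badly underestimate it.

## Why it happens and what it could hide

The mTmG allele probably recombines less readily, though differences in expression or detection could contribute.

A real fate can also go unnoticed. EYFP reveals lung capillary endothelium in this lineage. The mTmG reporter labels distal endothelium too, but more sparsely, and mTmG tracing can miss it. Low reporter efficiency is a likely reason for such a miss, but sampling, imaging or induction could also explain it. Running both reporters side by side settles whether the reporter is responsible.

## What to do

1. With Wnt2-CreERT2 induced at E8.5, use R26R-EYFP rather than mTmG. Expect many more labeled cells, but do not count on labeling every descendant.
2. If a compartment looks empty with your existing reporter, search it more closely before breeding in another. Try confocal imaging of 150 μm slices stained for a cell-type marker. Endomucin-stained slices reveal labeled distal lung endothelium with either reporter.
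3. Before excluding the fate, cross your driver to EYFP/mTmG mice so that littermates carry one reporter or the other. Pulse two or three litters, and leave one uninduced to check for leak.
4. Count total labeled cells by flow cytometry with separate GFP and YFP filters, and count labeled cells in the disputed compartment with matched imaging.

Similar counts mean that the choice between these reporters matters little. Fewer cells with the same fates mean that the weaker reporter underlabels. A fate seen with only one reporter means that the other misses it, provided uninduced embryos show no label. Absence with both strengthens exclusion without proving it.

## How far this reaches

The gap also appears in the embryonic heart. Don't assume that its size or direction carries over to other drivers, doses, induction stages or reporter pairs.

## When one reporter is enough

Positive mTmG findings in this lineage hold up with EYFP. One reporter also suffices when it already labels nearly all of your compartment without leak. If your conclusion rests on missing label, however, compare reporters first, and until then report the fate as "not detected" rather than excluded.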